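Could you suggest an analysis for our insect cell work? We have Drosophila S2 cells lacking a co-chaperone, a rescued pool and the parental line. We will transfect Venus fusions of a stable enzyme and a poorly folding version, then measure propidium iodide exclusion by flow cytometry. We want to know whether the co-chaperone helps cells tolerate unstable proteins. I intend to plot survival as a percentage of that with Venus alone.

Find out what Venus itself does before making it your 100%. Cells short of a folding factor may die from overexpression alone. That lowers only the knockout's denominator, flattering its survival and shrinking the apparent rescue.

1. Give all three lines four treatments: reagent without DNA, Venus, stable enzyme and unstable enzyme.
2. Include a 48-hour reading. Score Venus-positive cells in transfected wells and omit that gate for reagent-only wells. Confirm that identical gating throughout gives the same conclusion.
3. Most importantly, divide every construct's viable fraction, including both controls, by its own line's reagent-only fraction. Look at those raw baselines too, since reagent sensitivity may differ.
4. If Venus stays near one everywhere, your intended plot is fine. Otherwise, plot the reagent-normalised values with the controls alongside.

Control toxicity that vanishes on rescue suggests protection against general expression stress. An effect specific to the unstable enzyme requires it to differ from the stable one. This precaution rests on limited fibroblast evidence, so let step 3 tell you whether S2 cells behave similarly.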